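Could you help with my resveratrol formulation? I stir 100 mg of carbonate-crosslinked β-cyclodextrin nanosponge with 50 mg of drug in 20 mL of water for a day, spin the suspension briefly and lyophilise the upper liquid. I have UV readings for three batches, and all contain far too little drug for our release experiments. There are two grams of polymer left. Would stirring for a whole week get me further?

I would spend that week trying absolute ethanol and keeping the filtered solid, which together can raise loading around tenfold. Most of your resveratrol never dissolves, and your spin throws away loaded particles. Ethanol weakens cavity binding, but having all the drug in solution seems to outweigh that.

First confirm that a little polymer stays insoluble and does not become sticky in ethanol. Then dissolve 200 mg of resveratrol completely in 20 mL, add 100 mg of nanosponge and stir for 48 hours at room temperature, protected from light. Filter and dry the solid at 25 °C for about three days. Most of the drug will remain in the liquid.

The evidence across drugs is thin, so include water and 50% ethanol, recovered identically. Sonicate 20 mg of each product in 10 mL of ethyl acetate for an hour, stir overnight and assay by UV. Compare 100 × drug mass / carrier mass.

Finally, check for surface drug against a matching physical mixture, using electron microscopy, infrared, solid-state NMR and release profiles.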